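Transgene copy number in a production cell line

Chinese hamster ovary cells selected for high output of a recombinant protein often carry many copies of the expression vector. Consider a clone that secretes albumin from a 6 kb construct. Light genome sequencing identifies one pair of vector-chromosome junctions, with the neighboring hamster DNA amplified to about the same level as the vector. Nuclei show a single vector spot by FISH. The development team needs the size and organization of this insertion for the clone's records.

Most analysts would first convert vector read depth to copies and enter that number against the known insertion. Depth, however, counts the whole cell. Besides repeats in which vector alternates with hamster DNA, the clone could carry a concatemer of vector alone. Its two chromosomal junctions may receive no reads, and its FISH spot may be faint or overlap the other. This coexistence is known from integrated papillomavirus DNA. Its likelihood in a given production clone is uncertain, so test directly, keeping to one passage.

Begin with the total, which is ploidy × vector depth / baseline host depth. Repeat for the flank and deduct its unamplified alleles. Extra vector suggests a further array, although similar values cannot exclude it.

The decisive step is to separate the arrangements. Run a vector-probed Southern blot, including an enzyme with no vector site to check for free circles and an enzyme with exactly one site. The single cutter produces a 6 kb band from head-to-tail repeats or circles, and junction bands of predictable size from alternating repeats. Choose it so that these bands resolve. Then calculate:

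Copies in alternating repeats ≈ total copies × junction band signal / all band signal.

Next, perform fiber-FISH on combed DNA with a counterstain and contrasting vector and flank probes. Classify roughly a hundred vector-bearing fibers. Keep those with no flank, since discarding them would hide the concatemer. Count vector signals on alternating fibers, and size continuous tracts by length. At a calibration of 2 kb/µm, each copy spans 3 µm. Breakage shortens arrays, so take the highest counts, although these may represent few cells. Do not convert percentages of fibers into percentages of copies.

Finally, compare the alternating count with the blot estimate and the flank gain. Record any concatemer as unlocated. If activity matters, remember that vector ChIP enrichment averages all arrays, and use junction fragments, flanking chromatin and any fusion transcripts as evidence about the mapped insertion.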